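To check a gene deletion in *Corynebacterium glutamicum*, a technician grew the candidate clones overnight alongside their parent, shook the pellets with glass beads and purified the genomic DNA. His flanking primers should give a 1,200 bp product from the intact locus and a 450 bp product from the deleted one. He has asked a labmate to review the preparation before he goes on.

Bead beating is the standard way into these tough cells, and its drawback is that it can shear DNA to 2–8 kb. That matters when long-read sequencing calls for about 20 kb, in which case protease-containing Zymolyase with mixed detergents and DTT is worth using. Here, however, the largest product is 1,200 bp, so plenty of template molecules will span both primer sites. His preparation is suitable. He should run the PCR as planned, with parental and no-template controls, and compare the band sizes on an ordinary gel.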